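An undimmed reporter in a Yersinia screen is easily read as proof that the bacteria are secreting protein normally. Yet secretion may have fallen by half, because the feedback that dims the reporter probably responds only to a strong block. An indirect signal can stay at its maximum across a wide range of underlying activity.

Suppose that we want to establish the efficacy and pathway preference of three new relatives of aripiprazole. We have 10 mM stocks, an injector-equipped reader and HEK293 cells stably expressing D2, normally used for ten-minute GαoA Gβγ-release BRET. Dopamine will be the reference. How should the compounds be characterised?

BRET stands to receptor activation as the reporter stands to secretion. With spare receptors, a compound far weaker than dopamine can still saturate the sensor, as can even one reported inactive in cAMP assays. Beside a small arrestin response, that plateau would suggest bias where there may be none.

Predict 95–100% at GαoA, but verify this with aripiprazole, since other laboratories report mixed results. If it matches dopamine, rank efficacy by Gαi1 activation or arrestin recruitment, with matched read times and controlled GRK2. Then fit each pathway globally to the operational model, sharing the system maximum and slope. Subtract dopamine's transduction coefficient, log(τ/KA), from each compound's. Accept bias only where these normalised values differ significantly between pathways, and check it against the second G protein.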